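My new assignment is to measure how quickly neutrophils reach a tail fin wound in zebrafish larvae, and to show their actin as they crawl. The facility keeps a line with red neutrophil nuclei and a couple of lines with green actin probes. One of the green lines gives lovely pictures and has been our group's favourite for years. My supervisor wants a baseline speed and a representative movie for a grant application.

I should track red nuclei in siblings with and without the actin probe before adopting any baseline. With wounds and frame intervals matched, I will calculate probe speed divided by control speed, minus one, with a confidence interval across larvae.

Lovely pictures and long use cannot establish normal movement. In fly pupal fat body with Lsp2-Gal4, GMA-GFP changes speed without the visible actin defects of Utrophin-GFP, while LifeAct-GFP has no significant effect. That ranking may not hold in fish, so even a LifeAct line must show both small bias and normal actin dynamics here.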